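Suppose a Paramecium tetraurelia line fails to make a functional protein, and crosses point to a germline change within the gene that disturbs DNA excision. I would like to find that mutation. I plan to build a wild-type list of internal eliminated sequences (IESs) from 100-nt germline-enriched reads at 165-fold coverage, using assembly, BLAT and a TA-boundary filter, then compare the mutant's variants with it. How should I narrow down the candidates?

Most people would keep only variants at listed IES ends, but that risks discarding your mutation. The list will lack roughly 5% of IESs, including some exonic pairs separated by one or a few retained nucleotides.

Map the wild-type reads onto the somatic reference first. Mark sites where over 15 alignments end, with coverage under 300-fold and more than 500 bp of clearance from scaffold ends. About 99% should contain TA without your requiring it. Add uncalled sites to your search.

To resolve them, trace a few dozen, including any in your gene, through the pipeline beside simulated pairs and single controls. Perhaps pairs collapse into one insertion that fails the filter, or perhaps assembly or masking removes them sooner. If you find collapse and rejection, attempt two TA-bounded deletions of at least 26 bp each that exactly regenerate the somatic sequence. Check the rule on your controls and sequence PCR products from independent DNA. For sites outside the contigs, attempt local reassembly.

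Keep every variant near either kind of site until that locus has been sequenced in both lines.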